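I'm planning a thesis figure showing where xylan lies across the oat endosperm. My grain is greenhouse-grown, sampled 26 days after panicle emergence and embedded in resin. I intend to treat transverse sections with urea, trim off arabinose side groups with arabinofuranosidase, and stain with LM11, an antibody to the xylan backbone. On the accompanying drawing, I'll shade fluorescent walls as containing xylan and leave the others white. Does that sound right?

Your drawing would have a false gap. In oat sections at this stage, that enzyme leaves three to four cell layers beneath the aleurone almost unstained, although they label strongly after alkali. Following urea and washing, give a neighboring section 0.05 M NaOH for 90 minutes at room temperature. Rinse to neutrality, block, stain, and photograph at the same settings. Digest another NaOH-treated, rinsed section with xylanase, 1 mg/mL for an hour, before blocking. If that erases the signal, shade the band as masked xylan and base your drawing on the NaOH section.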